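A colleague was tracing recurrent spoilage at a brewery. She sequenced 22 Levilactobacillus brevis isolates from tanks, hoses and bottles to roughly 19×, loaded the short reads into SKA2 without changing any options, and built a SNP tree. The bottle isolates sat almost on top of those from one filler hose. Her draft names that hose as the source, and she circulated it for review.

The detail that matters is 19× depth combined with unchanged options. SKA2 requires five observations of each k-mer by default, and reads this shallow often supply fewer. Most real SNPs can vanish from the alignment, pulling distinct isolates together. Before blaming the hose, she should run `ska cov` on the reads, including her thinnest samples, and locate the trough separating errors from true k-mers. She should then rerun `ska build` with `--min-count` set there, likely at 3, which should recover around nine SNPs in ten. The attribution needs to survive on the rebuilt tree.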